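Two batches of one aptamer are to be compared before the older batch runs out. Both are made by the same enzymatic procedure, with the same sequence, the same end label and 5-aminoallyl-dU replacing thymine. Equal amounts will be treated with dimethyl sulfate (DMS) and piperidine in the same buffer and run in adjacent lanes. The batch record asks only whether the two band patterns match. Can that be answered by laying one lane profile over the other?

Yes, and the reason follows from how a lane forms. Each cut produces a labelled fragment, whose migration sets the band's position and whose abundance sets its intensity. Identical strands that react alike under identical conditions therefore give the same profile.

In enzymatically made aptamer DNA, DMS/piperidine cleaves at aminoallyl-dU as well as guanine, and the formic acid/piperidine ladder shows those modified sites too. This causes trouble when bands are assigned to residues, because a modified site can be taken for G and throw off the numbering.

Here no band is being assigned. Each profile is the sum of guanine cuts and modified-site cuts, and both batches carry the same modification at the same positions. Both kinds of band are thus legitimate parts of the pattern being compared, and the two sets of fragments share any effect of the modification on mobility.

Treat the samples in parallel, overlay the profiles, and compare the positions and relative intensities of all bands. If they agree, record that the batches have matching DMS patterns.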